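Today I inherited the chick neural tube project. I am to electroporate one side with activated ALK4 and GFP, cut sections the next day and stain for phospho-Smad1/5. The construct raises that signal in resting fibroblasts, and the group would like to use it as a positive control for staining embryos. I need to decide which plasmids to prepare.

I cannot assume that side will be brighter. Dorsal cells already respond to BMP, so I need two predictions: what ALK4 adds, and what native signal survives. It may add little, since it prefers Smad2/3, while occupying type II receptors that BMP needs. Resting fibroblasts would hide that loss. I will compare sides dorsally for loss and ventrally for gain. I am extrapolating from flies, so I will also test ACVR2A with and without ALK4. Rescue would suggest sequestration, although it might just mean stronger ALK4 activity.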